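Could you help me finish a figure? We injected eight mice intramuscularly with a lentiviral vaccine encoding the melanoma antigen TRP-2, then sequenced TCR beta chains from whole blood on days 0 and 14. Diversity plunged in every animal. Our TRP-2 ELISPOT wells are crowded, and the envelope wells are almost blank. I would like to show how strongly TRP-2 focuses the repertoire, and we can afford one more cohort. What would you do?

Spend that cohort on vaccine and empty vector side by side, matching production, dose, route and timing. Empty particles can reduce diversity roughly tenfold by themselves. Your blank wells exclude little, since they test one cytokine and omit other particle proteins and producer-cell residues.

Sequence both arms on days 0 and 14 and subsample to a common depth. From clonotype frequencies p, obtain D = exp(−Σ p ln p), then plot log10(D14/D0) for each mouse. TRP-2 earns credit only for the gap between arms.

If they overlap, the vaccine may still be working. Plot the share held by clones above 1%, along with V and J usage, since these may discriminate better. Confirm candidates in cells sorted with TRP-2 multimers, and add whole-vector restimulation to your ELISPOT. That tenfold estimate rests on few animals, so rely on your own controls and their spread.

For now, your legend should say that diversity fell after immunization and that antigen and vector contributions were not separated. Give ELISPOT its own panel as evidence of a TRP-2 response.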